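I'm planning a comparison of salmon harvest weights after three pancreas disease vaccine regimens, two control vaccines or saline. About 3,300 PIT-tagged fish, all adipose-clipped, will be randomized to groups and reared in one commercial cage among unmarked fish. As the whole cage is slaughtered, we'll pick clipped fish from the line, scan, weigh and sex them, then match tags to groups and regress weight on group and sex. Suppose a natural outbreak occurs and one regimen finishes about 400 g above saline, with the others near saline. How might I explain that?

Your fish share water, feed and exposure, and allocation is random, so there is little room for a systematic difference other than treatment. I did consider whether picking from the line could favour one group. However, every study fish has the same clip, and the pickers cannot know its group before scanning. Missed fish should mainly cost you precision. To create 400 g, recovery would have to depend strongly on weight and do so differently between groups, which is implausible with the whole cage passing down the line.

You also weigh only survivors. The leading group could look heavier if it had selectively lost its small fish, but that would take substantial excess mortality, which would show in its recovered numbers. More likely, the disease removes the worst-affected unprotected fish, making your comparison understate the benefit. Reporting recovery by group alongside weights will cover this.

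The likeliest explanation is that this regimen protected against the growth loss caused by pancreas disease. The virus damages exocrine pancreas, heart and skeletal muscle, so affected fish eat less, digest poorly and can remain lighter at harvest. Control vaccines finishing near saline argue against a general effect of vaccination, while the other two regimens evidently gave little net weight benefit under these conditions. With the outbreak confirmed diagnostically, you can report a sex-adjusted advantage of about 400 g among harvested fish caused by that regimen in this cage, most plausibly through less severe disease, though not necessarily through preventing infection.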